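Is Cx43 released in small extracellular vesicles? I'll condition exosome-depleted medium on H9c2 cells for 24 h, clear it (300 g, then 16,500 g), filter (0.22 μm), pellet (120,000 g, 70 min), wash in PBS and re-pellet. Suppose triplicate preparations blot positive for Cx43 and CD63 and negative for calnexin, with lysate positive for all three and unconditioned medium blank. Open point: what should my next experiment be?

Let's ask what else each step could put in our pellet. The medium could contribute bovine material, but its blank is negative. Filtration could break large membrane fragments into small ones, but we remove most of those at 16,500 g first, and absent calnexin argues against substantial cell debris.

Could plasma-membrane microvesicles carry the Cx43? The spin and filter deplete large ones, while small ones will remain and may well contribute. That would matter if we claimed an endosomal origin, but they are still small extracellular vesicles, so our question is unaffected.

Ultracentrifugation also pellets aggregates, which a PBS wash does not necessarily remove. Cx43 has four membrane-spanning segments, so a mainly membrane-free pool is unlikely, although sharing a pellet with CD63 does not yet prove vesicle association.

We therefore have good initial evidence that H9c2 cells release Cx43 in small vesicles. Next, we should bottom-load the washed pellet into an iodixanol gradient and blot the fractions. We expect Cx43 to float with CD63 at roughly 1.08–1.14 g/ml, whereas protein aggregates should stay near the bottom. Cx43 immunogold electron microscopy on the peak fraction can then confirm that it sits on vesicles of the expected size.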